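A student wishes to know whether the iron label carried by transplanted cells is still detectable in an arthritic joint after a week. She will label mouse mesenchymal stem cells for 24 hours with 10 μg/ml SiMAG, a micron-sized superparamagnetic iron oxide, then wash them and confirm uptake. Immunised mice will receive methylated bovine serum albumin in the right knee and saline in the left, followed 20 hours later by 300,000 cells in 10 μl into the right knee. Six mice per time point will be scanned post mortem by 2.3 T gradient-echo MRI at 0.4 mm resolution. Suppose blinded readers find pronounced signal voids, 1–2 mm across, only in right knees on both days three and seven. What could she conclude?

Gradient-echo MRI goes dark wherever local field distortions dephase water protons, or where there is little mobile water, so a void isn't unique to iron oxide. Your left knees show the normal dark bone and tendon, but they have neither arthritis nor the cell injection. The question is what a right knee would look like with unlabelled cells. Effusion and swollen synovium are rich in water and should appear intermediate or bright, and the cells themselves would resemble soft tissue. Injected air should be absorbed well before day seven.

Bleeding is the more serious alternative, since deoxygenated blood and haemosiderin both darken these images. However, 300,000 cells carrying roughly 10 to 20 pg of iron each would deliver about 3 to 6 μg. A microlitre of blood contains about 0.5 μg, in a form far less strongly magnetised at 2.3 T. The label should therefore have very roughly a hundred times the magnetic moment or more, and even a fraction of it could blank several 0.4 mm voxels. Mimicking that would require sizeable haematomas consistently across animals, whereas needle injury and a week of this arthritis should give small, variable spots at most. Unlabelled-cell controls would confirm this, but their absence doesn't make bleeding a likely explanation.

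The signal also doesn't reveal what holds the iron. Particles released from dead cells and taken up by macrophages remain just as detectable, and that could well happen within a week. This limits claims about the cells, but her question concerns the label.

She can reasonably conclude that the iron label remains detectable in the arthritic joint on day three and for at least seven days. She cannot infer that the stem cells are alive or still contain it, or estimate their number from the voids, which extend beyond the deposits. Those claims would need histology with an independent donor-cell marker.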